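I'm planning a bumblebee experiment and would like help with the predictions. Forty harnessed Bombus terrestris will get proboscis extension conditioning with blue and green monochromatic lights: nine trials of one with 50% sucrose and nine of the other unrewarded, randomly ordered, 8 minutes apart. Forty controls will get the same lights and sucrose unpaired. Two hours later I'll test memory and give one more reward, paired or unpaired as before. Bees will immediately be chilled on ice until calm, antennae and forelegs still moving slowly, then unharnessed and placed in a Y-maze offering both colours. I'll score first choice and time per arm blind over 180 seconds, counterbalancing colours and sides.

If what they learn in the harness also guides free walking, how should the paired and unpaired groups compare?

By the time your bee reaches the ice, she has had more than two hours of spaced training and another two hours of rest. Cooling disrupts memory most strongly within minutes of learning, and her memory of those nine rewarded trials should be well past that stage. The final reward is fresh and its contribution could be lost, but it is only one pairing in ten. To hide transfer, chilling would have to erase most of the older memory just reactivated by the test. That is unlikely with cooling so light that her antennae and forelegs are still moving.

Next she is released, cool and sluggish, into an unfamiliar maze. She should warm up within minutes, but until then she may walk slowly or simply head towards light. Both groups get the same treatment, so this could weaken a difference but should not create one. Give every bee the same short recovery, and start the 180 seconds once she is walking normally.

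She may also favour blue, or whichever arm looks brighter. That bias could be sizeable, but your counterbalancing and unpaired controls separate it from learning unless nearly every bee picks the same colour, which is unlikely with reasonably matched lights.

If the learning transfers, paired bees should choose their rewarded colour first more often, and spend more time in its arm, than unpaired bees do for the corresponding assigned colour. Controls should average about 50% across the counterbalanced assignments, even if they prefer blue. Green-trained bees should shift towards green and blue-trained bees towards blue relative to that baseline, though the latter have less room to move. With forty per group, first choice will reliably detect only a large difference, roughly 30 percentage points, so time per arm may be more informative. The chilling step can stay as planned.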